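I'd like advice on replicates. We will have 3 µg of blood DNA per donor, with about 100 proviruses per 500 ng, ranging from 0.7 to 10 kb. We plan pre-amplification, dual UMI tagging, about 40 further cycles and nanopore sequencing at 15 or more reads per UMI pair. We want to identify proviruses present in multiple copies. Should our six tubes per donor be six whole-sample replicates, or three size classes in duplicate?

Nanopore error would worry most people, but 15 reads per group should give about 99.9% consensus accuracy. Your replicate count depends more on whether templates of different lengths can share a tube through so many doublings.

It is tempting to settle that by assigning each competitor a growth rate and compounding it. Yet a modest error in the rates becomes huge in the answer, and rates imagined for one continuous run needn't describe a run that is periodically restarted.

For your proviruses, the calculation predicts that short deletions will bury the full-length copies, which is far too gloomy for a PCR done in purified stages. Size classes would cost you material and leave each provirus only two reactions in which to recur. Recurrence across reactions is your only evidence of multiple original copies, because pre-amplification gives one template several UMIs. With recovery near 12%, you would overlook many repeated proviruses.

Choose six independent 500 ng reactions. Amplify each one's tagged product in four rounds of ten cycles, with ten-minute extensions at 65°C. After each round, clean with 1.0× beads and elute in 30 µl, taking 10 µl into fresh mix for the next. Expect enough DNA for ligation and bands across the whole range, probably thanks to new reagents and fewer primer artifacts. Check each reaction for that broad pattern, and reconsider size classes only if long products are absent.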